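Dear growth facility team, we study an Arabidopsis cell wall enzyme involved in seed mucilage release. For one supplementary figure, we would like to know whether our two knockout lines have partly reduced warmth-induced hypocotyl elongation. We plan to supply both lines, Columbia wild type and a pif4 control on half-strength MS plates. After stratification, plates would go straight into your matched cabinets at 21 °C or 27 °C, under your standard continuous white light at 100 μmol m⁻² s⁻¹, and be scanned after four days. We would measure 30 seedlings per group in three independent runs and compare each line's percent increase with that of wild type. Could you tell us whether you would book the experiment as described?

To see a partial loss, you need a sizeable wild-type response to lose part of, so let me start there. The step from 21 °C to 27 °C is ordinarily enough, and 30 seedlings in three runs is sound replication. Warmth could speed germination and add some length on its own, but stratification narrows that difference, and pif4 helps reveal elongation unrelated to the usual pathway. Those points wouldn't stop me.

The light gives me more pause. From what is known of Arabidopsis, warmth promotes elongation largely by easing phytochrome B's restraint on PIF4, whereas blue light acting through cryptochrome 1 strongly suppresses that response. Your white light would supply blue around the clock, at a fairly inhibitory intensity, with no night for elongation. After only four days, I would expect hypocotyls of roughly one to two millimeters, with perhaps only a modest gain at 27 °C.

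Would that still be enough? Suppose wild type goes from 1.5 to 2.0 millimeters. A knockout missing a third of that response differs by under 0.2 millimeters, close to the uncertainty in locating the ends of a hypocotyl on a scan. More seedlings average out tracing error, but not variation between runs, and percent increase magnifies errors in a short baseline. Nor does pif4 rescue the comparison, since a nearly complete loss could be visible while a partial one goes undetected.

Growing them longer might help, but leaves the suppression in place. Removing the blue addresses it directly, and continuous red light generally supports a strong PIF4-dependent warmth response within four days. I am fairly confident this would widen your measuring range, although how weak the white-light response would be depends on the lamps' spectrum.

I therefore wouldn't book it under the standard lighting, because the risk of an uninformative negative is too high. Book both cabinets with continuous red light at about 50 μmol m⁻² s⁻¹, and keep your genotypes, temperatures, timing and replication.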